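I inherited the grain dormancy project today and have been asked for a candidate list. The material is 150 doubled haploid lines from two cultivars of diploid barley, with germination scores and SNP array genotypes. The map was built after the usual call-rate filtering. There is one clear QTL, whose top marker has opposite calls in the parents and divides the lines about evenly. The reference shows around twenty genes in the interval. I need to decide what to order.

Opposite parental calls and an even split normally arise because two alleles of one locus pass through meiosis in the F1. In an allopolyploid there is another possible route. One parent loses a segment, perhaps replaced from the other subgenome, and the probe apparently reads the surviving homoeologue as an allele. With such a crop, I would first search the rejected markers for a block of shared failures and sequence an amplicon common to both subgenomes.

This barley is diploid, though. It has no second subgenome to replace the segment or supply a homoeologous signal. I can take the top marker as an ordinary SNP, and there is no reason to build a shared amplicon or buy long reads to find subgenome switches. I will compare alleles in the usual way.

First, I will place the flanking markers on the reference and use the lines with crossovers between them to tighten the interval, checking their germination scores as I go.

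Second, I will list the genes that remain and rank them by predicted function and expression in the grain. Genes of unknown function stay on the list.

Third, I will design gene-specific primers for the coding regions and promoters of the leading candidates, amplify both cultivars and sequence the products. I am looking for amino acid changes, premature stops, altered splice sites and indels.

Fourth, I will measure those genes' expression in both parents, using replicated grain samples at matched stages, since the difference could be regulatory.

Fifth, I will turn promising variants into markers and check that they follow dormancy in the recombinants. That will shorten the list, but linked variants travel together, so I will need mutants or another functional test before calling anything causal.

The order will be for ordinary gene-specific primers, as soon as I have ranked the genes.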